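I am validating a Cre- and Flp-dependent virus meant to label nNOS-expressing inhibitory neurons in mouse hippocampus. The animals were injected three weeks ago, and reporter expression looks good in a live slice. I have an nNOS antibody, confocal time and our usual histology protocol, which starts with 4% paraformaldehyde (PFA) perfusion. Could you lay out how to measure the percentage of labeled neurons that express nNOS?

Replace your usual fixation with brief 1% PFA in 0.1 M phosphate buffer, pH 7.4, and keep 4% out of every stage, including perfusion. Routine fixation probably masks nNOS epitopes and can cost you about half the positive somata, making a specific virus look leaky. Do not count on a shorter 4% post-fix to recover them.

1. Pilot the duration. As an unvalidated starting point, decapitate under deep anesthesia and immerse blocks containing hippocampus at 4°C for one, two or four hours. Take the shortest time that preserves morphology and reporter throughout the block.
2. Prepare separate comparison tissue in 4% PFA. The evidence is limited, and the gain may depend on your antibody and cells.
3. Keep stimulation history alike across animals, since activation may change staining.
4. Wash out the fixative promptly. The tissue will be soft, so embed it in agarose for the vibratome, or cryoprotect and freeze it. Cut at about 50 µm and stain both conditions in one batch.
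5. Use thin confocal planes to confirm that signal lies inside each labeled cell. Light fixation also reveals nNOS in pyramidal cells and their dendrites, so they cannot be negative controls.
6. For each mouse, calculate 100 × double-positive somata / all reporter-positive somata, and state the fixation. Inspect processes as well. Some cells stain only there, which makes the somatic percentage a lower bound.
7. Before attributing low overlap to leak, compare the fixations and examine injected mice lacking either recombinase. A few bright nNOS cells do not show that weak ones are detectable.

The separate contributions of concentration and time remain unsettled, as does whether immersion beats perfusion. Reserve other tissue for antigens or fine morphology that need stronger fixation.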